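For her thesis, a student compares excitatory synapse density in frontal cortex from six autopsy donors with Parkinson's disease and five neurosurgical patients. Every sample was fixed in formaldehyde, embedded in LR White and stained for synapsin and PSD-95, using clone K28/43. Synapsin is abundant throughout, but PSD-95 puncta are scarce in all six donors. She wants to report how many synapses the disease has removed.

**Question 1. Does identical processing make these counts comparable?**

No, because the tissue histories differ. K28/43 can lose nearly all specific labeling in autopsy cortex while performing well in surgical cortex. Related clones still find PSD-95 there, so empty images do not establish synapse loss. A postmortem change to one epitope is plausible but untested.

**Question 2. What should she do at the bench?**

She should keep her protocol and try siblings from the same immunization, beginning with K28/77, then K28/74 and K28/37. She should titrate each on serial 70 nm sections from several of her donors, adding synapsin and an independent PSD-95 antibody. Ignoring lipofuscin, she should look for puncta that continue into adjacent sections, border synapsin and spare nuclei. The clone that best combines many detected synapses with few stray puncta should then be used on both groups.

**Question 3. If a deficit remains, can she blame the disease?**

She first needs to reproduce it with another working clone. Even then, support for these clones is limited and qualitative, and they may not reach surgical densities. Matched autopsy controls would help separate disease from tissue history.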